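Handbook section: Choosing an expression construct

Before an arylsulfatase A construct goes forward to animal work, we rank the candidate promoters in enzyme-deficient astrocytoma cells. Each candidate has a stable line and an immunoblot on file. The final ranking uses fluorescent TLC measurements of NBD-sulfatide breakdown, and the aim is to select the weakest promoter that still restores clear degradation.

Most people would load with BSA and extract the cells, but poor uptake and product export can make weak promoters look inactive.

1. Dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol and add 1.5 µL FuGENE HD per 35 mm dish. Delivering this anionic lipid like DNA roughly triples or quadruples uptake. Evidence is limited, so check against BSA.
2. Load cells for 6 hours at 37 °C, wash, and chase for 18 hours to allow breakdown.
3. Rank constructs by TLC of C18-extracted chase medium, because most products end up there.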